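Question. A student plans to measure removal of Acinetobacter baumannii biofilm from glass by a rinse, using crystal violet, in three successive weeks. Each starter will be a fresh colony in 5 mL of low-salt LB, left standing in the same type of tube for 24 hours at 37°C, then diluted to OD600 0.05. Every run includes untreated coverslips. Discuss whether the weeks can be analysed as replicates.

Model answer. Separately grown inocula are being matched by density, which equalises cell numbers but leaves any differences in physiology intact. In this organism, a shaken starter yields much less biofilm than a static one at the same OD. Mixing the two would add variation, and shaking throughout would leave less signal to remove.

Either problem requires some starters to be shaken. These all stand, with age, vessel and volume fixed, which is just how heavy biofilm is obtained. The student should proceed, calculating removal against each week's blank-corrected untreated signal and treating the three values as independent replicates.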